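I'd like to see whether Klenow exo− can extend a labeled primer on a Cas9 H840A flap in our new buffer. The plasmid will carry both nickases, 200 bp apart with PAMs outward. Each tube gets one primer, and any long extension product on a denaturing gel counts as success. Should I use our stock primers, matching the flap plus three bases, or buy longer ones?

Your polymerase will be heading into a second bound protein, and that can end a copy prematurely. Cas9 probably does stop Klenow, which matters in exponential amplification: the shortened strand can bind the opposite primer only through its 3′ overhang, so that part needs a Tm above 50 °C by itself.

But the harm comes at the second priming event, and you are asking only about the first. Your primer has the whole flap to bind. Whether its extension stops at the far Cas9 or carries on, the product will be far longer than the primer and will count as a yes. Nothing has to anneal to it afterward, so use the stock primers.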